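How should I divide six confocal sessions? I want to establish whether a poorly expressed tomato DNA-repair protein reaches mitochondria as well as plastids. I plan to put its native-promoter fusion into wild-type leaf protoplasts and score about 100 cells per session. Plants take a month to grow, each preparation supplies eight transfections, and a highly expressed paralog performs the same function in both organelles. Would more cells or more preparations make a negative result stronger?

**Highest-rated answer:** Look first at what all those replicates would have in common: a rare protein is being sought with its abundant backup still in place. That can produce a consistent blank in a compartment to which the rare protein can be targeted. Repetition won't remove a limitation shared by every sample. The effect is unexplained and has been described for one Arabidopsis pair, so tomato needs its own check.

You could score 600 cells, find no mitochondrial signal, and become very confident in an incomplete list.

Spend the sessions on a comparison of backgrounds. Get a verified paralog knockout, ideally a healthy one, and postpone the bookings until you can grow it beside wild type. Each session should include the native-promoter fusion in both genotypes, a strong-promoter fusion in wild type, tagged paralog as a positive control, and dye-only cells of each genotype. A reasonable allocation is one session for setting exposure and five for independent preparations, with about 20 cells per condition. Match the settings across genotypes and calculate the fraction of mitochondria-positive cells for each preparation. Reproducible signal in both the knockout and the strong-promoter sample would support targeting, even if every native-promoter wild-type cell is negative.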